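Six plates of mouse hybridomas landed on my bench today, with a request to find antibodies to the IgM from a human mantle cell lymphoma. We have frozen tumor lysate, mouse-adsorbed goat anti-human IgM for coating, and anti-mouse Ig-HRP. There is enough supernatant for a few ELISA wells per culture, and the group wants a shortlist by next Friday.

The natural first try is to stack those reagents and keep the darkest wells. But even an adsorbed coat may bind mouse IgM, so I could be shortlisting an isotype. I will run companion plates with protein G-HRP, which leaves IgM undetected, and coat them with F(ab')2 so that protein G has no goat Fc to bind. My shortlist will start with cultures that score on both plates and require lysate. The effect is not widely documented, so an unrelated mouse IgM on lysate-free wells will show whether our bottle does it.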